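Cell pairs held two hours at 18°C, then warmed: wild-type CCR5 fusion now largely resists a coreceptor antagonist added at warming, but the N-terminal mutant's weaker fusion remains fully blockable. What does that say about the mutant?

The mutant most likely engages Env too slowly or too weakly at 18°C to form a stable coreceptor complex during the hold. At that temperature, Env can bind CD4 and recruit wild-type CCR5 without completing fusion, so the antagonist arrives too late. With the mutant, that step is either unfinished or still reversible at warming, which fits the N-terminus's role in binding gp120. It doesn't exclude an additional later defect.

Two alternatives need checking. Lower surface expression would also slow engagement, so compare at matched levels using a second-loop antibody such as 2D7. N-terminal mutants can also be more sensitive to antagonists, so run dose responses without the hold and use the same multiple of each receptor's IC90.

Then repeat the hold at the warmest temperature that still prevents the mutant's fusion. N-terminally truncated CCR5 engages poorly at 18°C but can stay arrested up to about 27°C. Your mutant may differ, so confirm that a saturating gp41 inhibitor added just before warming blocks all fusion, and keep wild type at 18°C. Start with two hours, extending to three or four if needed. Add antagonist at 0, 5, 15, 30 and 60 minutes after warming, normalizing each receptor to its own uninhibited fusion. Resistance that develops with a warmer or longer hold suggests slow or temperature-dependent engagement, whereas resistance only after warming suggests an unstable complex or a step needing still more heat.

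A parallel series with a CD4-blocking antibody would help locate the defect. If the mutant escapes that block on the wild-type schedule but stays sensitive to the antagonist, the delay lies after CD4 binding.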